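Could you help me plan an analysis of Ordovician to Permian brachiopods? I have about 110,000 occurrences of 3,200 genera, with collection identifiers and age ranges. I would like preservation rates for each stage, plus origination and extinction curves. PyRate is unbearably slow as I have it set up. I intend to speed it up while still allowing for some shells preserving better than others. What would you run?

Use Gibbs sampling, but leave out -mG, the Gamma option for differences among genera. Together they can produce replicates that each appear converged while disagreeing badly about preservation. How commonly this happens is unsettled. With -mG off, expect virtually the Metropolis-Hastings estimates.

1. Add Cambrian and Triassic records to limit edge effects. Build ten replicates, giving each collection one random age in each.
2. Run -PPmodeltest, put any shifts at stage boundaries, and use -pP 1.5 0, a prior unrelated to -mG.
3. Begin with 10 million iterations and 10% burn-in. Lengthen until every effective sample size is above 200.
4. Superimpose the replicates' stage rates before combining anything. Investigate wide disagreement by repeating chains on identical ages.
5. Confirm on one small order that both samplers return matching rates and times.
6. Gibbs coarsens diversification curves, so feed each replicate's -ginput times into LiteRate. Try 200 million iterations, verify convergence, and merge after burn-in.

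Tell readers that shell differences went unmodelled, since matching samplers cannot prove them harmless. Explore them with -mG under Metropolis-Hastings on smaller groups.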